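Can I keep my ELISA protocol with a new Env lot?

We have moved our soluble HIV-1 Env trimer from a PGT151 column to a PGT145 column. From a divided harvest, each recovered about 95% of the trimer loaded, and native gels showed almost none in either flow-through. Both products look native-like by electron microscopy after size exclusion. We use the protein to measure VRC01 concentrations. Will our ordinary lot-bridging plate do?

Best answer: It will. An antibody column can change binding at remote sites, including the VRC01 epitope, when it retains only some of a trimer's glycoforms and lets the others through. Native-looking particles would not exclude that, but your recoveries settle it. Each column collects nearly everything, so the two lots contain essentially the same population and any shift should be small.

Put equal amounts of both lots on your bridging plate, run the VRC01 standard curve and controls, and switch over if they pass your established criteria.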